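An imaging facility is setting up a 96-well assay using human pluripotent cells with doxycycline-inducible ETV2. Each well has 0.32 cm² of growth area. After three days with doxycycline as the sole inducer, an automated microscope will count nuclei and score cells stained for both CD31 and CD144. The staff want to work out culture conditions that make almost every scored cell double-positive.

Each well's score arises as converted cells divided by all remaining cells, so anything hindering conversion or sustaining unconverted cells lowers it. Insulin reduces this fraction, and Advanced DMEM/F12, which contains insulin, can leave most cells negative. Therefore, rinse and feed plain DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours.

That medium gives no net growth, so near confluence must come from seeding the day before. Multiplying 100,000–300,000 cells/cm² by 0.32 cm² gives 32,000–96,000 cells per well. Purity above 95% is a reasonable target, but confirm it in this plate format.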